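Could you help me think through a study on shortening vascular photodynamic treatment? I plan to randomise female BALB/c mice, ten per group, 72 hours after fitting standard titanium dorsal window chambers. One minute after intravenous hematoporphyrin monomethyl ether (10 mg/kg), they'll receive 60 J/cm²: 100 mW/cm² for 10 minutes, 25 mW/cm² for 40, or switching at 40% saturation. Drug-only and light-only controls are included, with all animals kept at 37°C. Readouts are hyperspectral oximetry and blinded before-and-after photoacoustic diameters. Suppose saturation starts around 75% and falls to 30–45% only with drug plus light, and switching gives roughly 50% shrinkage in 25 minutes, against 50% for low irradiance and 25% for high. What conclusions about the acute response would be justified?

My first thought is whether the chamber itself could lower oxygenation through surgical injury or compression. To explain these results, it would have to drop saturation by 30–45 points just during illumination, and only in animals given drug. Three days of recovery, a 75% baseline and stable controls with identical chambers make that very unlikely.

Next I ask what the optical methods were built for. Hyperspectral oximetry assumes thin, accessible tissue in which haemoglobin dominates absorption, and an albino mouse window fits well. The porphyrin also absorbs, but I roughly estimate at most 0.2 mM in blood against 9 mM haem, too little to mimic that fall. The treatment itself was developed for dilated port-wine stain vessels, whereas these are normal vessels that can constrict reversibly. That limits extrapolation to lasting clearance, but leaves the acute comparison intact.

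The timing also works. Five minutes at 100 mW/cm² and twenty at 25 mW/cm² each deliver 30 J/cm².

I would conclude that drug plus light causes acute deoxygenation and vessel narrowing, and that switching gives about the same shrinkage as low irradiance in 15 fewer minutes, a saving of nearly 40%, and about twice the shrinkage of high irradiance. This is consistent with oxygen supply limiting treatment at high irradiance, although saturation reflects blood flow as well as consumption. Claiming that oxygen feedback beats a fixed switch at five minutes would need that extra arm, and claiming permanent closure would need later imaging.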